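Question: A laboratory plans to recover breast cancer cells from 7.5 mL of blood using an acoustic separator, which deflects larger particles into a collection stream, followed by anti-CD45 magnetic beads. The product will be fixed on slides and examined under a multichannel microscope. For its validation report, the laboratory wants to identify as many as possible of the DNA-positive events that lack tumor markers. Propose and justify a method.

Model answer: Collection depends on physical properties, whereas removal depends on a surface protein. Neither establishes that a particle is a whole cell. Under such an arrangement, sizeable pieces of cells can be collected, evade removal and then remain invisible to surface antibodies.

The piece that carries DNA is the nucleus. Following microfluidic size sorting and depletion, bare nuclei can be the most numerous background class, with erythroblasts far behind. An acoustic device also responds to density and compressibility, so their abundance here must be measured. If they are common, an antibody-only method will leave a large gap or encourage a false assignment to erythroblasts.

The panel should therefore contain fluorescent concanavalin A, which binds mannose-containing glycans of the nuclear envelope, together with DNA and tumor stains, CD45/CD16, glycophorin A and CD41. Titrate the lectin on intact cells and deliberately isolated nuclei. Since permeabilization exposes internal membranes, try staining before fixation and verify that the separation survives.

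Exclude tumor-marker-positive events, then assign those with exactly one class stain: CD45/CD16 for leukocytes, glycophorin A for erythroblasts, continuous membrane CD41 with matching morphology for megakaryocytes, and lectin for bare nuclei. Leave other patterns unclassified, and inspect the lectin-positive class in brightfield, where it should show no cytoplasm.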